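Anyone measuring how engineered bacteria capture virus particles by their envelope protein would assume that particles without that protein make a perfect blank. I've been reading that they can be stickier than the complete ones, probably because other glycoproteins on them bind bacterial sugar-binding proteins. Subtracting them makes capture look poor.

What I take from this is that removing the feature of interest leaves everything else free to act. Now for my own job.

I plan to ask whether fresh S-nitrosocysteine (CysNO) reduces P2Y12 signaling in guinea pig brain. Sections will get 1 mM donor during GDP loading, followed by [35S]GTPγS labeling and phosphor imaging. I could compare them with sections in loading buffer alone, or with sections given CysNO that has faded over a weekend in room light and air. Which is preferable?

Faded donor is another blank defined by what it lacks, and whatever remains could imitate the treatment and cancel its signal. The lost S-NO group corresponds to the missing envelope protein, and the decomposition mixture to the rest of the particle. If that mixture inhibits, I would underestimate the fresh donor's effect or get its sign wrong. The particle background can be lowered with a competing sugar, but I have no identified culprit to compete against.

So buffer wins. Two-day-old CysNO nearly silences receptor-stimulated binding in rat sections, although fresh donor actually strengthens muscarinic responses. I can only suspect the same in guinea pig. I'll test faded stock as its own treatment, against buffer and pH-matched vehicle, on P2Y12, muscarinic and adenosine A1 responses. Losing all three would disqualify it. My evidence for specificity will have to come from reversal with 1 mM dithiothreitol and repetition with fresh S-nitrosoglutathione.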